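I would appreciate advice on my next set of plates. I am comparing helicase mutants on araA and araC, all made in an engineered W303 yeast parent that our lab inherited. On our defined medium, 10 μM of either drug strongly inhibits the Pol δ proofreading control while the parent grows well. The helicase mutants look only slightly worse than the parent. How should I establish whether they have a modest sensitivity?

Most people would try a somewhat higher range of doses, and that is the right move here.

Raising the dose is a poor remedy when yeast cannot carry out the drugs' first phosphorylation, which leaves even proofreading mutants largely unaffected. That calls for human adenosine kinase and deoxycytidine kinase, with cells grown on defined medium free of thiamine, adenine, uracil and leucine. Your control already responds to both drugs at 10 μM, so entry and activation are working, and there is nothing to rebuild.

Using your current medium, pour plates with solvent alone and with 10, 20, 40 and 80 μM of each drug. Match the culture densities and spot threefold dilutions, putting the parent and proofreading control on every plate. Photograph them over five days. Judge each mutant against its own untreated growth, at doses the parent still tolerates.

Repeat with independent isolates, and make the routine check that any introduced genes are expressed evenly. A reproducible, dose-dependent defect that disappears when you restore the helicase supports a real sensitivity.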